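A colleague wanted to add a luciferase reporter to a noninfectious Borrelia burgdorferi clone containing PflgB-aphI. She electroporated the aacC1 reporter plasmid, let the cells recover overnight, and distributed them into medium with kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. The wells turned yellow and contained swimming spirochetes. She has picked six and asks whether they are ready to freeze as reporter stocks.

Passage all six in at least 80 µg/mL gentamicin, alongside the untransformed parent at equal density, keeping kanamycin as before. Her yellow wells do not establish plasmid uptake, because PflgB-aphI can roughly quadruple the gentamicin needed to stop growth, from 20 to 80 µg/mL. Increase the dose if the parent still grows, since aacC1 cells generally tolerate several times more. Freeze only candidates that grow where the parent fails and are PCR-positive for the reporter. Next time, she should establish the dose with a twofold dilution series on this marked clone before electroporation.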